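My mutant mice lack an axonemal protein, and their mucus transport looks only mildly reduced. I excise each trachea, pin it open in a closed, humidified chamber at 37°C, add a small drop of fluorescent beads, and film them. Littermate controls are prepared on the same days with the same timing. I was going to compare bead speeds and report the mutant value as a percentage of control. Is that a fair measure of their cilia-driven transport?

Yes, go ahead with that comparison. A mild deficit deserves suspicion when it comes from a breathing animal, because exhalation can propel tracer and conceal even complete ciliary failure. Your tracheas are excised and lie in a closed chamber, so there is no expiratory airflow to do that. Sustained movement toward the larynx can be credited to cilia.

Track beads over the same region and time window in every preparation, using selection rules fixed in advance. Divide each bead's net displacement toward the larynx by the elapsed time, and average within each trachea. Report 100 × mean mutant speed/mean control speed with a confidence interval, treating the mouse as the experimental unit. As usual, keep the chamber level and the added volume consistent, and analyze the films blind to genotype.

You can describe the result as mildly reduced transport in isolated trachea. Should you later measure clearance in living mice, compare breathing and freshly euthanized groups, since reports on airflow's contribution are mixed. Your present data need no such addition.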